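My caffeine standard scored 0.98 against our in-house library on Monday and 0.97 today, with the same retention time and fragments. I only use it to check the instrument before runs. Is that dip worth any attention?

No, a change from 0.98 to 0.97 with the same retention time and fragments is normal variation. Relative fragment intensities fluctuate slightly between injections, which is enough to move the score that much. Go ahead with your runs.

Keep logging mass error and peak area alongside the score, since a spectrum can match well even when sensitivity has dropped. I'd only investigate if the score fell steadily over several checks or any of those values left its usual range, and I'd start by injecting a fresh aliquot.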